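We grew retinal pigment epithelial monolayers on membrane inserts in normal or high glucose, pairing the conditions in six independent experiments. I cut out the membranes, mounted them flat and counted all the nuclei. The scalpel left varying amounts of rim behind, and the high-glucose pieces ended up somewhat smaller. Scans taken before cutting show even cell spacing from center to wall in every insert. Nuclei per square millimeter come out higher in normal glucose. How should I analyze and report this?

A hasty verdict would reject your densities because the pieces differ in size, and that would throw away a sound measurement.

Unequal trimming causes bias when the discarded tissue differs in density from what remains. Dissected retinas are the familiar example. Their edges have few ganglion cells, so losing more edge inflates the average, and they must be compared within a region shared by all mounts and aligned on the optic disc.

Your scans show even spacing right up to the wall in both conditions. Cutting off the rim therefore removes cells and area in equal proportion, leaving their ratio unchanged. You can use each piece in full.

Outline each membrane, exclude folds and scalpel damage from both count and area, and divide nuclei by square millimeters. Average any replicate inserts within each condition and experiment. Then run a paired t-test on the six pairs and report the mean difference with its confidence interval. Keep density as the outcome, since raw totals depend on how much membrane you recovered.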